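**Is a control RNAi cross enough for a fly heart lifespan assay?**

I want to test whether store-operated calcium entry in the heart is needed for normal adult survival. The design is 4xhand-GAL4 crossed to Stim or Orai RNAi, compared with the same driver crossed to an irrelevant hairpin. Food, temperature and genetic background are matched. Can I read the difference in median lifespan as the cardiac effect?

**Best answer**

No, because those knockdowns also get torn or blistered wings, and your control will not. The likely reason is that hand is expressed in wing hearts, the little pumps that move hemolymph through the wings. Damaged wings may leave flies stranded in the food. Expect a difference about 2.5 times what you would see with wings out of the picture.

The fix is to make every genotype wingless on the day it ecloses. Sort by sex, write down any damage, and cut both wings close to the hinge under short CO₂ exposure. Give controls exactly the same treatment. Resist simply picking knockdowns with nice wings, since their RNAi may be weaker.

Count age from eclosion and calculate, for each of at least three cohorts:

Deficit = wingless control median − wingless knockdown median.

Then see whether tinC-GAL4, a heart driver that spares wings, gives a comparable answer.

Don't just divide intact results by 2.5. That figure has narrow support, from males only. Running winged groups in parallel will tell you what holds for your flies.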